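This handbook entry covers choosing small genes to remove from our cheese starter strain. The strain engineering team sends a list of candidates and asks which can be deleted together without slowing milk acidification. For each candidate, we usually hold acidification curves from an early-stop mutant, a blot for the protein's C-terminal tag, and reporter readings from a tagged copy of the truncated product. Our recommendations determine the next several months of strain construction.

The customary shortcut approves any gene whose mutant acidifies normally, loses its band and has an inactive tagged fragment. However, a leftover peptide of about twenty residues can be fully active until tagged, so deletion may remove a function the mutant kept. The frequency of this error is unknown, so check each candidate.

1. List the upstream peptide and any downstream in-frame products, because either could sustain acidification.
2. Build a null that makes none of them, sparing overlapping genes. Prefer minimal base changes so that RNA effects stay comparable.
3. Measure reporter activity for wild type, the exact untagged stop allele, the null and an empty control together. This step matters most, because no choice of tag guarantees native behavior.
4. Compute (null − mutant)/(null − wild type) from normalized readings. Zero suggests loss, whereas values around one mean the old curves never tested loss of that function.
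5. Run acidification curves on the null. If it alone is slow, keep the gene and test rescue with the untagged fragment.
6. Approve candidates whose nulls are normal, and retest the combined strain because deletions can interact.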